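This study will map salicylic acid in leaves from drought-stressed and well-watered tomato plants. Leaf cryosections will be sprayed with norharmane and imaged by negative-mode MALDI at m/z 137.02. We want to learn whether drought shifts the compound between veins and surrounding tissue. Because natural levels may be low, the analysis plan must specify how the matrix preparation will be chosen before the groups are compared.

**Rationale.** We will evaluate peracetic acid as a matrix additive at closely spaced concentrations around 5 mM. On mouse liver and kidney, that amount in norharmane increases the signal of spotted salicylate approximately 1.5- to 3-fold. Little is gained there at 1 mM, and nothing at 10 mM, which in kidney reduces signal by half or more relative to plain matrix. A conventional series of 1, 10 and 100 mM could thus reject an additive that works. Whether leaves respond similarly is an open question, and the design allows for suppression as well as improvement.

**Test material.** Equal droplets of 1 mM salicylate will be dried on comparable areas of adjacent sections from well-watered leaves. Unspotted areas will show the contribution of native compound and background.

**Preparation.** After confirming the strength of the peracetic acid stock, we will make fresh 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid, containing 0, 2, 3.5, 5 or 7 mM additive. Each solution will be applied in three independent sprays. Starting settings will be 20 passes, 70 °C, 0.1 mL/min, 1000 mm/min and a 2 mm track interval.

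**Measurement.** The outcome will be mean raw intensity at m/z 137.02 within the spots, with one value per spray and acquisition settings held constant. Each concentration will be compared with plain matrix. We will examine coatings under a microscope to ensure that they are uniform at our pixel size, but appearance will not be used to rank doses.

**Decision.** A concentration will qualify only if it exceeds plain matrix by more than the spread among sprays. If none qualifies, both plant groups will be imaged with plain norharmane. Otherwise, both will receive the lowest concentration that delivers the full gain.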